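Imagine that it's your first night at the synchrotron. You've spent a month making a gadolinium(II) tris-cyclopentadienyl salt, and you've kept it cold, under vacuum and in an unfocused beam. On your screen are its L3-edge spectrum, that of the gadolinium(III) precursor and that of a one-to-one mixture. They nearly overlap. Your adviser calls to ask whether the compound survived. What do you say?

Don't announce that it died. The big shift you learned about, seven or eight electronvolts, comes from adding a 4f electron. Your electron went into a diffuse 5d orbital, and the core hardly notices. Even a perfect sample shifts by an electronvolt at most.

Look instead at the climb toward the peak. The precursor has a little shoulder there, and reduction takes it away. To see it, plot the second derivative of each calibrated, normalized spectrum. Use identical grids and identical smoothing, just enough that the shoulder repeats between scans.

Now ignore the big dip from the peak itself, and go two to three electronvolts lower. The precursor should have another dip, and the mixture a shallower one. If your sample has none at similar noise, early or late, tell your adviser it's predominantly divalent. Don't promise a percentage, because you'd need a series of mixtures to learn your detection limit.

Before leaving, let air in and rescan. That slightly low peak should move up to the trivalent position, whether or not the shoulder returns.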